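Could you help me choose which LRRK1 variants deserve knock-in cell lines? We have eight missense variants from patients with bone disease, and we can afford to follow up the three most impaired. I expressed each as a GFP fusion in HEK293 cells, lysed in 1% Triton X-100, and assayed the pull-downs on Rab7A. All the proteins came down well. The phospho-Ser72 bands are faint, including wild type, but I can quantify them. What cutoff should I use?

The activity of an LRRK1 pull-down depends on the lysis detergent, even when recovery looks normal. Triton leaves the enzyme weakly active, which may have pushed wild type too close to background for any cutoff to separate your variants. Remeasure before choosing.

1. Lyse matched wild-type dishes in Triton and in 0.3% CHAPS, and assay the pull-downs beside recombinant LRRK1. CHAPS, like the costlier 1% digitonin, should bring you closer to that benchmark. The evidence is limited, so confirm the gain yourself.
2. If it holds, repeat the panel in CHAPS with Triton-free washes, including kinase-inactive LRRK1 to define background.
3. Incubate the beads with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C.
4. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal, and select the variants that fall furthest below wild type across independent transfections.

When you later blot the knock-in lysates directly for phospho-Rab7A, return to Triton, since the milder detergents extract only about half as much Rab7A.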